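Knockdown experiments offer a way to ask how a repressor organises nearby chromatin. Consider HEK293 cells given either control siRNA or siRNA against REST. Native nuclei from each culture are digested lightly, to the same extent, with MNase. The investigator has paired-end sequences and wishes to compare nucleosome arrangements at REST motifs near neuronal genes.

A quick analysis might report that knockdown removes a nucleosome from the motif, when what disappeared could be the repressor complex itself. Occupied sites can generate fragments of approximately 122–137 bp, some of which pass a conventional 130–200 bp filter.

The remedy is to analyse two size classes. Fragments of 122–137 bp report the central signal. Those of 162–188 bp, which retain linker DNA, report the adjacent nucleosomes. Intermediate lengths, including the classical 147 bp, are withheld because the two populations may overlap there.

This behaviour has not been found uniformly across laboratories. The boundaries should thus be confirmed in control cells by plotting fragment length against displacement from the motif, with the longer class beginning above the central cluster. Both cultures are then profiled with those boundaries, using 10 bp midpoint bins, three-bin smoothing and division by the regional average.

Size alone cannot distinguish a factor from a fragile nucleosome. Attributing a change to REST departure requires REST ChIP in both cultures, together with H3 ChIP following light and more extensive digestion.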